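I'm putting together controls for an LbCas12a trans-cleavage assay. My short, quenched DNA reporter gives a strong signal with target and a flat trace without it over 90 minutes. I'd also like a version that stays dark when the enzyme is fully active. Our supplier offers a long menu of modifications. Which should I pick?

Pick locked nucleic acid (LNA) for every nucleotide. Active LbCas12a still cuts strands that are entirely 2′-O-methyl or phosphorothioate, so those gradually light up. Partial LNA just slows cutting or shifts its position.

Reports are limited and not unanimous, so check in your own system. Run the new reporter with and without target for longer than 90 minutes, beside your DNA reporter. Its two traces should overlap while DNA with target rises. Then confirm on a denaturing gel that timed samples retain the full-length band and show nothing shorter.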